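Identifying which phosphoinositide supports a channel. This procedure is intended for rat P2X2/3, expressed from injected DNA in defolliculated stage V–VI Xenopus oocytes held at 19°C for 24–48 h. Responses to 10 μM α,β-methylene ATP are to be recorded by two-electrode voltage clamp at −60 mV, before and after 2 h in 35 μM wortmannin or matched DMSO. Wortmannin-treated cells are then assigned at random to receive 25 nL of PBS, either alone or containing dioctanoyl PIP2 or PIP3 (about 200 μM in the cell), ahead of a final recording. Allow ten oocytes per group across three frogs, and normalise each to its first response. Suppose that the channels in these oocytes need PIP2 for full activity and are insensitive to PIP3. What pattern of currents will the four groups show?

At 35 μM, wortmannin inhibits type III PI 4-kinases as well as PI 3-kinase, so two hours of treatment lowers both PIP2 and PIP3. Channels that need PIP2 will lose activity, and the add-back identifies which loss was responsible. Dioctanoyl lipids are soluble enough to spread through the cytoplasm and enter the inner leaflet of the plasma membrane.

Could the handling itself reduce currents enough to imitate depletion or hide rescue? The DMSO cells undergo the same incubation and repeated impalement, and the wortmannin effect is measured before the PBS or lipid injection. The 25 nL is only about 3% of an oocyte's roughly 1 μL volume, an amount these cells routinely tolerate. All three randomised groups also receive the same puncture and volume, so any small loss is shared and cannot explain a difference between lipids.

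Relative to each cell's first response, the DMSO group should therefore stay near 100%, allowing for modest rundown, while the three wortmannin groups fall to a similar, clearly lower level at the second recording. At the final recording, cells given PBS alone will remain depressed, and cells given PIP3 will look like them. Only the cells given PIP2 will recover, with currents rising towards the DMSO level.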